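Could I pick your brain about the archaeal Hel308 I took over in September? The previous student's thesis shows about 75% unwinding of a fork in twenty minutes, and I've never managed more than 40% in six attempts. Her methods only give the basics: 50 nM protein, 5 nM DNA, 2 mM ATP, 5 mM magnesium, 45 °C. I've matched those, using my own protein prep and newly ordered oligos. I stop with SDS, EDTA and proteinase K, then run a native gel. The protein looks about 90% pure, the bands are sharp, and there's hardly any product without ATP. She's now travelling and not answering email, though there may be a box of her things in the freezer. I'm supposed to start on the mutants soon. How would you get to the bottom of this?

My best bet is that your prep contains less active enzyme than hers, since purity says little about activity. Next come reannealing, especially if she used an unmentioned trap strand, then differences in mixing order, buffer or the new fork.

Start with one experiment comparing 50, 150 and 450 nM protein at 5, 20 and 40 minutes. Repeat the 50 nM reaction with a tenfold excess of unlabelled displaced strand added with the ATP, and again with it only in the stop mix. Rescue by extra protein points to low activity, so check concentration and A260/A280 before making another prep. Rescue by trap points to reannealing, so keep it in.

On the same gel, compare two mixing orders at identical final concentrations: protein with DNA for five minutes, started with ATP, and protein with ATP and magnesium for five minutes, started with DNA. Meeting ATP first can raise a helicase's yield, perhaps by activating or stabilising it, though Hel308 may not respond. If it helps, use that order throughout.

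If none of these helps, lower the salt, counting what comes in with the protein, try fresh ATP and check the pH at 45 °C. Compare your oligos with hers, particularly the 3′ tail Hel308 loads on, and gel-purify the fork, since leftover single strands soak up enzyme.

Meanwhile, find that box and ask your supervisor for her notebooks and original gels. Testing both proteins on both forks is the quickest way to separate protein from substrate, although her protein may have aged.

If you still get a reproducible 40%, go ahead with the mutants, comparing initial rates against wild type purified alongside them. You can start the cloning now.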